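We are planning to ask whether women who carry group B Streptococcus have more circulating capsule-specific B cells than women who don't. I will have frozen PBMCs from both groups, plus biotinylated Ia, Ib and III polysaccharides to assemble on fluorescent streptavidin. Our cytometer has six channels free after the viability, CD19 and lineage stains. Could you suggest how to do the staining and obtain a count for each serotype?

Use those six channels to give each serotype its own fluorochrome pair. Even with lineage exclusion, you will see a sizeable group of B cells binding more than one capsule, and taking every double-positive event would inflate your counts. Siglecs, particularly Siglec-9, are partly responsible.

Fc-block the cells and apply the surface antibodies. Next add anti-Siglec-9 (R&D Systems MAB1139-100) at 10 µg/mL in FACS buffer, followed by the multimers at 2.5 µg/mL for 30 minutes on ice. This should lower multi-serotype binding, but don't rely on it vanishing. Score a cell as specific only when it has both colours of one pair and none of the other four. Give multi-serotype cells their own column.

Before starting the cohort, split one vial into untreated, 10 µg/mL isotype and anti-Siglec-9 portions. A drop in multi-serotype cells with anti-Siglec-9 alone supports a Siglec-9 contribution in your material. Compare the specific counts too: if they hold steady, the block is adding little to the gate. Then process carriers and non-carriers with the same block and gate.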